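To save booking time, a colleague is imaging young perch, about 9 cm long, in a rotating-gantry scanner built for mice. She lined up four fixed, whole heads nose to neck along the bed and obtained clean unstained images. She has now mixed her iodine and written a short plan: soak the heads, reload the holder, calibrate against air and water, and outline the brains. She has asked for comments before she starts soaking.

Every head in that holder still has two lenses, lying in the same slices as part of the brain. Once loaded with iodine, they will strip the softer X-rays from the beam, typically leaving streaks and a dark band between the eyes. A rotating gantry is as vulnerable as a rotating stage. The unstained images give no warning, and an air and water calibration only rescales the whole image, leaving local errors in place.

The plan needs one addition ahead of the soak, which is to remove both lenses. Working on a moist head, she should open a short slit at the junction of cornea and sclera, cut the suspensory ligament and accommodatory muscle, and gently raise the lens out. The eye cups should remain so that nothing drags on the brain.

There is no call to drill the skulls. About four days in stirred aqueous 1% iodine and 2% potassium iodide (w/v), at 50 mL per head changed daily, is a reasonable first schedule. How much lenses bias the readings has not been quantified, so she should examine her first stained scan around the orbits.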